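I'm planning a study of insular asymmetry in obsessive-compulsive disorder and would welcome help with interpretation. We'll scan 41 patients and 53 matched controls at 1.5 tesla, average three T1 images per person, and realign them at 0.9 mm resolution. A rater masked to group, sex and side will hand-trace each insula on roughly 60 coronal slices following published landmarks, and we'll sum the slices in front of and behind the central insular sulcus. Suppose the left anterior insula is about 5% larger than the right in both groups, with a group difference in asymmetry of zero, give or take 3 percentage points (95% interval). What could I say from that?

Let's follow an insula from scanner to spreadsheet and see what each step could do to a left-right ratio. Averaging three images reduces noise, but it also blurs edges if the head moves, and resampling to 0.9 mm smooths them further. That matters for thin cortex next to the extreme capsule. Still, both insulae share the same motion and interpolation, so most of the error drops out of the ratio. To conceal a disease effect, blurring would have to shift one side by several percent, mainly in patients, which is unlikely.

Next we slice and divide. The central insular sulcus runs obliquely, so a tilted head could move tissue between the anterior and posterior totals. Realignment largely removes that, and across roughly 60 slices we expect the remainder to add scatter with little group bias.

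Then we trace. Could we be measuring one rater's habits? A consistently generous boundary enlarges both sides and cancels. A preference for one side of the screen could create asymmetry, but masking side, presumably by random mirroring, prevents it from favoring the anatomical left. Random inconsistency is already included in our interval. The rater would have to be largely insensitive to real anatomy to erase a sizable difference, which is hard to square with following published landmarks and recovering a leftward asymmetry while masked. Having a second rater retrace a subset would quantify the agreement.

So we can take the result at face value. The anterior insula, as defined by these landmarks, is about 5% larger on the left in both groups, with no evidence that OCD alters this asymmetry. Mean differences beyond about 3 percentage points are disfavored, including loss or reversal of the asymmetry. We can't call the groups identical, since patients at 3% or 7% against controls at 5% remain compatible with the data. Bilateral volume changes and insular function are separate questions that this ratio doesn't answer.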